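Aminooxyacetate is meant to reveal how much hydrogen sulfide a bacterial enzyme makes, by switching that enzyme off. Sometimes the culture releases more gas instead, probably because the compound also disables related enzymes that consume sulfide. When a reading reflects a balance, an inhibitor that touches both sides can tip it either way.

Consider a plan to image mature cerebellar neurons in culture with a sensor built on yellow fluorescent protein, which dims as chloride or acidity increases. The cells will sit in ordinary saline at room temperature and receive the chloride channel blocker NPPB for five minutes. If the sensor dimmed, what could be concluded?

Chloride, like sulfide, reflects competing flows, so a backwards result may be real. The second effect here would be electrical rather than enzymatic. NPPB makes hippocampal neurons less negative inside, which probably attracts chloride through routes still open. Should cerebellar neurons do likewise, declaring that the dimming must be acid would discard a true rise.

Dimming alone therefore settles nothing, because a chloride blocker can increase chloride. Repeat the treatment with external chloride cut to about 8 mM, using gluconate in its place. Loss of the dimming would support influx, while its survival would suggest acidity or optical interference. Then record the membrane potential as the drug arrives. Even a 10 mV depolarization raises the level toward which chloride drifts by about half.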